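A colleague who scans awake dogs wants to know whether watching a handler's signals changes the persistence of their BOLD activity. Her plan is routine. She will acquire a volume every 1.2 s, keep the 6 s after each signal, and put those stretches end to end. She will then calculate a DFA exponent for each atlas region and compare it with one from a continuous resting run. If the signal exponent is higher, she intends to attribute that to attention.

Review: The attribution would not follow, because only one of her series is cut and joined. In young adults' visual working-memory fMRI, splicing short, phase-locked segments generally raises the exponent above that of the intact run, and most of the gap from rest disappears when rest is segmented too. For dogs at her timing, she should assume neither that the exponent survives splicing nor that it rises.

She should keep the signal segments in order, then cut an equal amount of rest into nonoverlapping 6 s pieces and shuffle them. Both series need DFA with quadratic detrending and windows taken from both ends. After averaging fluctuation functions across sessions for each region and condition, she should fit every log-log slope over the same small scales. This may leave some bias, since the shuffled pieces differ from the task pieces in order and gaps.

I recommend replacing the continuous baseline with shuffled rest, reporting global and regional contrasts, and describing the result as a difference between signal viewing and rest.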